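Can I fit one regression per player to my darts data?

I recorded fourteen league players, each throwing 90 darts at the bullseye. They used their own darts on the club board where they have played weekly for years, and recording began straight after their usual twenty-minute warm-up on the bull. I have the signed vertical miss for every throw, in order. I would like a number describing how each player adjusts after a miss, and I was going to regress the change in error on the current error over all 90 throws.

Best answer: Yes, use all 90. A fit to the complete series goes wrong when people begin by learning an unfamiliar relation between movement and outcome. That produces a run of large misses on one side, which dominates the slope and lowers the estimated rate. Your players were warmed up and throwing their own darts at a board they know well, so they had no new relation to learn. Removing early throws would only cost you precision.

For each player, fit e[t+1] − e[t] = b0 + b1·e[t], where e[t] is the signed miss on throw t. Report −b1 with its 95% confidence interval. A robust fit will limit the influence of an occasional wild dart, and plotting the misses in order is a sensible routine check.

Be careful with the interpretation. The rate is approximately one minus the lag-one autocorrelation, so independent scatter gives a value near one without any correction. Treat it as an index, and compare each player's value with those you get by repeatedly shuffling that player's throws.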